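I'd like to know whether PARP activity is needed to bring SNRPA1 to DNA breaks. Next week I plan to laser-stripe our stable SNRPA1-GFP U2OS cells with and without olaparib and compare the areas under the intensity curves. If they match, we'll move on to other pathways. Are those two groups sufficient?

No. This line barely stripes untreated, if at all, so matching curves could simply mean olaparib had nothing to block. Inhibiting transcription or splicing reveals the recruitment. Pretreat for one hour with vehicle, 50 μM DRB or 100 nM spliceostatin A, each with and without olaparib, keeping the laser constant and including GFP alone. If no stripe emerges, confirm damage with γH2AX and use transient expression at around two to four times your stable level. Judge olaparib only where its matched control stripes, and report PARP dependence for that condition.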